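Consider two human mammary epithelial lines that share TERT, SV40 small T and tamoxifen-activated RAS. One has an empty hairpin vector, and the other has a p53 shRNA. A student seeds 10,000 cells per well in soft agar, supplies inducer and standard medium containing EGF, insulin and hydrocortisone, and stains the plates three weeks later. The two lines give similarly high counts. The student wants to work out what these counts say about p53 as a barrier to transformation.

1. Start with how a count arises. In a simplified model, N cells are seeded, and a fraction f could form colonies if p53 did not intervene. With thorough knockdown, the expected count is K = N × f.

2. Let s be the fraction of those cells that intact p53 stops under the culture conditions. The control count is C = N × f × (1 − s).

3. It follows that K ÷ C = 1 ÷ (1 − s). Equal counts imply that s is near zero in this medium. They cannot distinguish an irrelevant p53 from one that was never engaged.

4. Continuous EGF, insulin and hydrocortisone can keep s small, perhaps by relieving stress. Seeding more cells leaves the ratio unchanged. The useful change is to raise s by withholding all three while RAS is active.

5. Any carryover works against this. Therefore, expand cells in complete medium without inducer and wash them in supplement-free medium. Prepare the 0.6% base, 0.35% cell layer and overlay with inducer but without the supplements.

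6. Colonies must still grow, so f has to stay usable. Restore the usual supplements on day 3, feed with fresh inducer every two to three days, and count at about three weeks.

7. Agar dilutes that first feed. The resulting concentration is roughly feed concentration × feed volume ÷ total well volume, so 1 mL over 3 mL of agar gives one quarter strength. Volumes must therefore match across wells.

8. Compare both lines under delayed and continuous supplementation, including uninduced wells, and choose the condition with low C and high K. If C stays high, seek other growth factor sources and prolong withdrawal. If both vanish, check viability and shorten it.

9. Verify RAS induction and compare survival in deprived adherent cultures. Because s can include death from deprivation, the conclusion is p53-dependent colony formation after transient supplement withdrawal.

The algebra does not fix the duration. Three days comes from a single mammary system, and which supplement matters is unknown.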